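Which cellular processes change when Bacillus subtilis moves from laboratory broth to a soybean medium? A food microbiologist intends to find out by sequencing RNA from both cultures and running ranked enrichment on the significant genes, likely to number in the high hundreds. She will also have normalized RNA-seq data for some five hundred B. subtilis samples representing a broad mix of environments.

A transcript's measured change arises from a stimulus acting on a gene that may be tightly or loosely constrained. In B. subtilis, the looser significant genes show larger log2 fold changes (LFC). Sorting by LFC therefore partly sorts by looseness. This tips enrichment toward variable pathways in Mycobacterium tuberculosis, and she must see whether it does here.

To separate the contributions, she first needs looseness itself. Across the reference samples, she fits the standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Call a gene's residual plus the average fit V.

If V and |LFC| have a positive Spearman correlation among genes with adjusted P < 0.05, there is a trend to remove. Fitting log10|LFC| on log10(V) within each direction (span 0.5, degree 1) yields residuals e and a mean fit m. The score sign(LFC) × (10^e + 10^m) should then have a magnitude nearly uncorrelated with V.

It does not follow that this score is biologically more accurate. She should present enrichment for both score and LFC, seek separate evidence for newly appearing pathways, and rule out none merely for disappearing.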